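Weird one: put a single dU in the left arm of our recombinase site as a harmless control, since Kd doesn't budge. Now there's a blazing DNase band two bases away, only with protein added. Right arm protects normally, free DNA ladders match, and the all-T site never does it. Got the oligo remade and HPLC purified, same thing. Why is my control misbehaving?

Your dU is probably reporting a real local change in the complex. Removing the thymine methyl can let the bound arm bend or sit differently, widening the nearby minor groove for DNase. Kd needn't move, because the rearrangement may offset a lost contact, and even a minor, highly cleavable population can give a strong band.

First, run both sites with protein but no DNase, alongside your usual reactions.

- If the band needs DNase, altered geometry is the likely answer. It should rise with occupancy in a protein titration, and hydroxyl radical footprinting can show whether the arm remains seated.
- If it appears without DNase, the recombinase may be cleaving, with dU favoring accumulation of the cleaved intermediate. Check whether it maps to the scissile phosphate and disappears with a catalytic mutant.
- Uracil glycosylase in the protein prep could also leave an abasic site that breaks during workup. That would be at the dU itself, but differing fragment ends can mislead you by a base or two. Compare with a UDG and hot alkali marker, and add Ugi to block it.

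If it is structural, the protein may normally recognize that methyl. Compare C:G with 5-methyl-C:G there, measuring Kd and footprinting each free and bound. Rescue by methylation with a normal footprint supports recognition, though it doesn't prove contact, since methyls also affect DNA shape.

Keep a structural change as a result and move your control dU outside the footprint, checking both Kd and cleavage pattern. I'd also test recombination, since a substitution that leaves binding intact can still affect catalysis.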